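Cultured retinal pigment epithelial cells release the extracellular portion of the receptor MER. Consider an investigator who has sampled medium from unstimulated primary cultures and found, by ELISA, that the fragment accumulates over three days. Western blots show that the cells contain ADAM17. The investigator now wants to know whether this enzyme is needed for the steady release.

The deciding experiment is stable depletion of the enzyme. A screen with BB-94 or GM6001 is quicker, but prolonged basal shedding may largely survive high doses, renewed daily, and still depend on ADAM17. How widely this occurs is unknown, so depletion should be performed whatever the drugs show.

Cells receive one of at least two independent lentiviral shRNAs, with non-targeting, empty-vector and untransduced cultures as controls. Following selection and recovery, medium is collected for 72 hours, and depletion is verified at the beginning and end. At least three biological replicates and two isolates are needed. With soluble MER expressed per cell, the fractional reduction is 1 − (knockdown ÷ non-targeting control).

A reduction with both shRNAs indicates dependence, though it does not prove direct cleavage. A major contribution is excluded only when strong depletion has no effect and the confidence interval rules out a meaningful one.

Separate overexpression of three tissue inhibitors provides corroboration. ADAM17-dependent release should respond to TIMP-3 while resisting TIMP-1 and TIMP-2. Caspase-3 activity is monitored because TIMP-3 can cause apoptosis.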